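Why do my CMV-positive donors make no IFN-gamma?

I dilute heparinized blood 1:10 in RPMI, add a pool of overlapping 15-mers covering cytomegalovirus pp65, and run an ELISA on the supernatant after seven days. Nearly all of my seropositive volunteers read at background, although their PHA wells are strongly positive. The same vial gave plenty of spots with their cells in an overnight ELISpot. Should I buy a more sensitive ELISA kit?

Best answer: Change the antigen first. A week-long response needs continued stimulation, and blood proteases probably destroy short peptides too early, so a pool that works overnight can give almost nothing by day 7. Your PHA wells cannot reveal that.

Use low-endotoxin recombinant pp65 at 5 µg/mL, and save the pool for overnight assays or isolated PBMC.

The evidence is preliminary and labs disagree, so run both formats overnight and for seven days in seropositive and seronegative donors. If only the peptide response disappears with time, suspect the format.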